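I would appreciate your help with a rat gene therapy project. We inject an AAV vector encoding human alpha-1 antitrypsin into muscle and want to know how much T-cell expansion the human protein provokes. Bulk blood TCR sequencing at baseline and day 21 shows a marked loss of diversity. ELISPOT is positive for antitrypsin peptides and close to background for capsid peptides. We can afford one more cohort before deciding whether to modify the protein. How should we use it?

Spend it on a side-by-side comparison with vector that expresses no protein. Your ELISPOT shows that antitrypsin is recognized, but it cannot apportion the diversity loss. It surveys one cytokine and the peptides you added. The repertoire also registers any response to the rest of the preparation, including producer-cell material, and an empty vector can narrow it about as much as one encoding an antigen. Evidence is limited to a different vector in mice, so this cohort will tell you whether AAV behaves similarly.

1. Give most of your attention to matching. The two arms need the same production method, dose, route and schedule. Sequence each rat before and after every injection, then reduce all libraries to equal depth. A buffer arm will identify changes due to time and handling.

2. Express diversity as D = exp(−Σ p ln p), with p the clonotype frequencies. Compare individual log10(D_after/D_before) values between arms, and attribute only the extra loss to the transgene. Similar losses would not clear the protein of being immunogenic.

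3. Measure how much of each repertoire lies below 0.01%, from 0.01% to 0.1%, from 0.1% to 1%, and above 1% in clone frequency. The last category may separate arms with similar diversity, provided the difference stands out from variation between rats.

4. Identify V segments, J segments and clonotypes repeatedly favored in the transgene arm alone. Even inbred animals mostly expand different sequences. Track clonotypes shared by all baselines as a crude test for bystander disturbance.

5. Sort cells with antitrypsin peptide–MHC multimers and sequence them to learn which bulk signals belong to those epitopes.

6. Alongside the sequencing, run restimulations with the complete vector preparation, since capsid peptides may understate immunity to it.

Until then, describe the loss as following vector administration, with its source unresolved, and do not let its size justify modifying the protein.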